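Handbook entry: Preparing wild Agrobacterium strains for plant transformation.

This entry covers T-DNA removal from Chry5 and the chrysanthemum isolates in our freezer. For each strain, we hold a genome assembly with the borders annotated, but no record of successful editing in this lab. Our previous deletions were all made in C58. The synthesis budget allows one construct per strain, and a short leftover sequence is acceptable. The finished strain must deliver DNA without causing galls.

1. Plate untransformed cells on candidate antibiotics, because natural resistance can masquerade as integration.
2. Choose a replicating, border-free pVS1 donor. Suicide vectors give no crossovers in some strains, which neither more picking nor harsher counterselection repairs.
3. Flank an FRT–spectinomycin resistance–sfGFP–FRT cassette (direct repeats) with 1 kb arms from beyond the outermost borders. Add sacB, eforRed and a second resistance to the backbone, so that color separates replacement from plasmid persistence.
4. Electroporate, then incubate on 100 µg/mL spectinomycin at 28°C for three days to establish the donor.
5. Culture about eight colonies individually overnight without antibiotics, so that cells can shed it.
6. Plate on M9 with spectinomycin and 10% sucrose, then restreak green, non-red colonies. Wait for color, because plasmid carriers can survive sucrose.
7. Amplify from outside both arms to prove the cassette's location.
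8. Introduce an unstable Flp plasmid to excise the markers. Look for lost green and a shorter amplicon, then grow without selection and replica-plate to confirm curing.
9. Sequence the genome, assay galls alongside the parent, and test reporter delivery. The design has little track record, so validate every strain.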